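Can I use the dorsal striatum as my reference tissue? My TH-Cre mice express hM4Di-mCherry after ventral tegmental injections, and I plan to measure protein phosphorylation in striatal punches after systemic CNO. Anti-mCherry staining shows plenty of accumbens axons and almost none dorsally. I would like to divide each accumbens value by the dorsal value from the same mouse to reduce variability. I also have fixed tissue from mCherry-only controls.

That ratio assumes that CNO leaves dorsal dopamine input alone, which your staining cannot establish. The fusion reports receptor location. An axon with undetectable receptor can still release less dopamine when its cell body is inhibited. If both regions respond, dividing one by the other could shrink or erase a real effect.

Before choosing a reference, map the axons in your mCherry-only tissue. Those mice should be comparable in serotype, promoter, titer, injection volume, coordinates and expression time, with a similar distribution of labeled cell bodies. Inspect the substantia nigra, since it supplies the dorsal striatum. Then process matched striatal sections from both groups together, using the same imaging settings. How much a fusion misses is poorly quantified, so you need your own comparison.

Treat any region reached by unfused mCherry as possibly affected. Even if both maps are sparse dorsally, measure dorsal dopamine release with and without CNO before relying on that region as unaffected. Meanwhile, normalize each phosphoprotein to its total protein and analyze the regions separately against CNO-treated controls.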